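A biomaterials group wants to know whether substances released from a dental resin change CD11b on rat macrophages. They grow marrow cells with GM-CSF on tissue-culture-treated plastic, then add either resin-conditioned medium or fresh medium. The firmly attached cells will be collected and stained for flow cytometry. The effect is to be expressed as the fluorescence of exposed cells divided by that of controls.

Limit Accutase to ten minutes at room temperature, then gently scrape off whatever remains and pool all the cells in cold serum-containing medium. The reason follows from how the signal arises.

Write background-corrected intensity as I = kNf, where N is the number of antibody sites before harvest, f is the fraction still detectable afterwards, and k covers staining and detection. With k fixed, the measured fold change is

I(exposed)/I(control) = [N(exposed)/N(control)] × [f(exposed)/f(control)].

This equals the biological change only when the two fractions match, which identical handling does not guarantee. The safest course is to keep both near one. In mouse GM-CSF macrophages, warming Accutase to speed release lowers f for CD11b, probably through cleavage. Scraping recovers the remaining cells without further digestion.

The mouse evidence is sparse and may not transfer to rats, so estimate f in each group. Scrape parallel dishes after 15 minutes in EDTA on ice. With matched live gates, k and N approximately cancel, giving f ≈ I(Accutase)/I(EDTA). Check viability and subsets, since selective cell loss undermines that cancellation. If f is below one beyond replicate variation, shorten digestion or use EDTA.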